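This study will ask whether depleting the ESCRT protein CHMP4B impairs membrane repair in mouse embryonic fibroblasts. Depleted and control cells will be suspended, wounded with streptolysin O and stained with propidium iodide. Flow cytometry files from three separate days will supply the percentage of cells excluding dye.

The comparison will span 0, 50, 150 and 300 ng/ml toxin, subject to batch titration, because a single mild dose can conceal a difference. Each dose will receive one and five minutes of repair, with at least 10,000 cells recorded per sample.

We will overlay histograms and calculate exclusion below two boundaries: the valley between peaks and the upper limit of the no-toxin population. The valley alone credits a right-shifted dim peak as repaired. Since findings vary among laboratories, both scores will be reported to show whether this matters in our cells.

Incomplete resealing is the favoured reading of shifted or intermediate staining, perhaps through a few lingering pores, although heavier initial wounding followed by normal repair could also produce it. Calcium-free samples, including a dose below saturation, will therefore compare wounding. Any mismatch in these or in untreated baselines will be corrected before repair is interpreted.

We will retain the valley and five minutes if the readouts agree and dim peaks overlie their controls. We will switch to the tighter boundary or shorter interval if it reproducibly uncovers a missed difference.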